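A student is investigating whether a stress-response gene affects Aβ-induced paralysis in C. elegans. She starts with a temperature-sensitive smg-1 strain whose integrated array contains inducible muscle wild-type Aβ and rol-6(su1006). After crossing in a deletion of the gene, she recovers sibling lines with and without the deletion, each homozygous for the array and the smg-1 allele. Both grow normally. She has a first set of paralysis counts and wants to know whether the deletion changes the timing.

**Question 1. Does the Roller marker prevent her from comparing these lines directly?**

No. The concern arises when a Roller is compared with a strain marked by intestinal GFP. With the same inducible Aβ construct, the Roller is expected to paralyze later, despite its abnormal movement, and so can seem protected. Her two lines inherited the same integrated array. They share the marker, the integration site and the smg-1 allele, so the sibling line without the deletion is a suitable reference. She can use the ordinary assay.

**Question 2. How should she collect and analyze the data?**

She should raise synchronized animals at 16°C and shift both lines to 25°C as third-stage larvae. Each genotype needs three populations that together contain more than 100 worms. Using her first counts as a pilot, she should start scoring between 12 and 18 hours after the shift, before paralysis begins, and return every two hours.

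She then plots the fraction not paralyzed against time and reads T50, the point at which half the animals are paralyzed. The effect is T50(deletion) minus T50(sibling reference). She should carry out the experiment at least three times, calculate that difference separately for each run, and report its average and variability.

**Question 3. What could she conclude if the deletion line consistently paralyzed later?**

She could conclude that the deletion is associated with delayed paralysis, with nothing subtracted for rolling. To interpret the delay, she should immunoblot both lines about 24 hours after upshift, total the monomer and oligomer signals in each whole lane, and normalize to loading. Less Aβ would suggest an effect on its production or clearance. Similar amounts would support the idea that the animals tolerate Aβ better.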